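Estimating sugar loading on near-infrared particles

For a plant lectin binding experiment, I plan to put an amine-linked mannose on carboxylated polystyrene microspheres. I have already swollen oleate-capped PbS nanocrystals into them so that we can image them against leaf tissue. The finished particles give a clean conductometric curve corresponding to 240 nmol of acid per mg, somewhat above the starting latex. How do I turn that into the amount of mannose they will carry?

A conductometric curve arises as added base removes protons and changes the mixture of ions in solution. Any acid that can exchange a proton contributes, whether or not a sugar could get near it. Your 240 may therefore include both obstructed polymer carboxyls and oleate brought in with the PbS.

Oleate-capped dots tend to lodge at the bead surface, where they probably tie up carboxyls. With cadmium-based dots, swelling can leave around a third of the original coupling capacity despite a higher acid count. The evidence is limited and may not carry over to PbS, so you need a direct measurement on your finished particles.

Run them in replicate beside the starting latex and a solvent-swollen, dot-free sample. First, activate about 5 mg per tube using excess EDC/sulfo-NHS in MES (pH 5, one hour), omitting EDC from a control set. Next, exchange into phosphate (pH 8) and react overnight with N-APPA or another amine carrying a pyridyl disulfide. Raise its dose until the result levels off.

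Rinse away whatever has not bound, and cleave for 45 minutes in about 4 mM TCEP. Pellet the particles, rinse them twice, and pool the cleavage liquid with both rinses. Read the released 2-thiopyridone at 343 nm against a blank. Releasing the reporter is essential because PbS absorbs strongly there and latex scatters.

Couplable sites in nmol/mg are 10⁶AV/(εlm), where A is the corrected reading, V the pool in mL, ε 8,000 M⁻¹cm⁻¹, l the path in cm and m the particle mass in mg. Use that as the maximum when planning, then vary the mannose input to get the lectin binding you need.

Electron microscopy can confirm where the nanocrystals sit. A shift in zeta potential toward zero should also make you wary, but sites can be lost without one.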